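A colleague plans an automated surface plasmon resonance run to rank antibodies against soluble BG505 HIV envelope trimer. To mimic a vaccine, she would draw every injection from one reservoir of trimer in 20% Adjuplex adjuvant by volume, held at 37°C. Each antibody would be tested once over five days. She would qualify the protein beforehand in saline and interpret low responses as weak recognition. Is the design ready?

The design confuses antibody quality with reservoir age. Under these conditions BG505 loses detectable apex and receptor-site binding by day 3 and its native-gel trimer band by day 5, although it stays sound for a week in warm saline. Good antibodies late in the queue would look poor, and changing the detector cannot restore the protein.

She should cross-link 0.5 mg/mL trimer in 5 mM glutaraldehyde for five minutes at room temperature, stop the reaction with 50 mM glycine, pH 7.5, and clean it up by F105 affinity depletion of open forms and size exclusion. That stabilizes BG505 for a week in warm Adjuplex. Substituting ISCOMATRIX alone would still sacrifice about half the binding over a week.

Next she should follow treated and untreated reservoirs on days 0, 1, 3 and 7, using native gels and the antibodies PGT145 (apex), VRC01 (receptor site) and F105 (open forms). Treatment might penalize some of her candidates, so she should compare those on fresh treated and untreated protein. She should use the stabilized reservoir for unaffected antibodies and rank the full panel on fresh, adjuvant-free trimer.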